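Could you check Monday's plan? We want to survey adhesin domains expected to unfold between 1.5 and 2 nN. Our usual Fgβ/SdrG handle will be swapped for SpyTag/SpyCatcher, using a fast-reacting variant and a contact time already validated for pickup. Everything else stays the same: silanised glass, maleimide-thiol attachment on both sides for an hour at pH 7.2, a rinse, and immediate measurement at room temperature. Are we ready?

People usually ask whether the bond has time to form, but your validated contact time answers that. What "everything else stays the same" leaves out is the history of the parts. Components that gain strength from being worked depend on getting through their early loads intact. Take away the release that spared them, and an identical preparation can perform worse.

In your setup, SdrG provides the release and the anchors probably do the gaining. Without it, tethers may snap below your unfolding window, so that the survey captures the weakest domains and misses the rest.

I wouldn't start the full run yet. Going covalent can reduce the maximum force on maleimide anchors, most likely because repeated reversible pulls promote hydrolysis of the succinimide ring into a stronger linkage. A Spy tether is broken on its first pull, before much of that can occur.

Keep Fgβ/SdrG if you can. Otherwise, spend Monday comparing untreated anchors with ones hydrolysed in mildly alkaline buffer after conjugation, treating both tip and glass. This remedy needs validation, so proceed only if the fingerprints remain normal and enough tethers cover your window.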